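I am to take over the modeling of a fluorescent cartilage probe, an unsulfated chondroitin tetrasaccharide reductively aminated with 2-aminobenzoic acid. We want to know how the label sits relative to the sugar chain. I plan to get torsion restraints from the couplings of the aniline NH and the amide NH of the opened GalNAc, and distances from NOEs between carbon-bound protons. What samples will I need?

Ordinarily I would do everything near pH 6, assuming that base would wipe out the amide. That assumption gives the wrong answer for a close relative. In the hyaluronan tetrasaccharide with the same label, at 5 °C, the best pH for restraints involving both linker NH protons is 9.4. That optimum is unproven for chondroitin, so I'll take it as my starting point and confirm it.

First, I'll prepare 1 mM probe in 95% H2O/5% D2O, adjust it to pH 9.4, and record a 1D proton spectrum at 5 °C. I'll leave out buffer, since many buffers speed NH exchange, as does warming. I'll also avoid water presaturation, which can weaken the signals of exchanging protons.

Second, I'll record matching spectra at pH 6, 8 and 10. I need resolved couplings on both NH signals, because a visible hump won't restrain a torsion. I'll stay at 9.4 if both are resolved there and no other value is clearly better, and read the three-bond couplings directly from the splittings.

Third, I'll make a separate sample for distances, since a readable NH peak doesn't guarantee a usable NOE. I'll borrow the conditions that work for the hyaluronan compound: 3 mM in 100% D2O, pH 6.0, 5 °C and a 700 ms mixing time.

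Fourth, I'll compare the nonexchangeable chemical shifts of the two samples. Agreement would support treating them as the same structure. If they differ appreciably, I'll keep the restraint sets apart.

Finally, given matching shifts, I'll fit the modified end to the combined restraints as an ensemble of several conformers. Any residue whose shifts match those of unlabeled chondroitin can keep its known conformation.

The first tube goes in at pH 9.4 and 5 °C.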